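A fungal biotechnologist would naturally expect a superior enzyme secretor to stand out from the start. In Trichoderma, however, variants with improved protein processing can look just like their parent as germlings. They emerge after days of induction, probably because processing limits output only once secretion is heavy.

Botanists meet something similar. Seedlings mildly lacking the hormone auxin look almost normal on horizontal plates in steady light. Grown vertically, in darkness and then light, they develop straying roots with decaying tips, for unknown reasons. In each field, real differences stay invisible until conditions draw them out.

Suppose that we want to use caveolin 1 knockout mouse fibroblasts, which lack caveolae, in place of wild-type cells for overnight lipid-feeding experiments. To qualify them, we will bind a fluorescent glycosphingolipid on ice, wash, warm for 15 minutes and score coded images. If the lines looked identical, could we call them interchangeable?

We could say only that early trafficking is similar. Like the germlings, these cells would be examined before the hard work begins. Caveolae bud slowly and probably carry little of the first wave of lipid, so we might approve a substitute that misbehaves overnight.

Knockouts that look normal at 15 minutes can accumulate lipid in lysosomes after hours of excess. The literature is divided, so test the actual lines. Supply 5 µM probe continuously for 3 hours at 37 °C, chase without it for 1 hour, and compare lysosomal fluorescence. The brief assay then becomes a control, in which the lines should agree.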